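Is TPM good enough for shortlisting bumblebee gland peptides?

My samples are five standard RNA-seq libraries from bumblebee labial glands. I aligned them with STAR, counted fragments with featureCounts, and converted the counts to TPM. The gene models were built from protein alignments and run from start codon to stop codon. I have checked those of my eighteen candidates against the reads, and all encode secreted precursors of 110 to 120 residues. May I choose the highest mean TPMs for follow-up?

Your gene models end at the stop codon, which settles the main concern. Peptide genes can be ranked too highly when their counts include a deeply covered, long 3′ untranslated region. Fragments lying wholly in such regions never entered your table. The precursors are also nearly equal in length, so partly overlapping fragments will give none a meaningful advantage. Go ahead and choose by mean TPM, checking that the five libraries broadly agree. Describe the result as an RNA ranking, since amounts in the secretion also depend on translation, processing and stability.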